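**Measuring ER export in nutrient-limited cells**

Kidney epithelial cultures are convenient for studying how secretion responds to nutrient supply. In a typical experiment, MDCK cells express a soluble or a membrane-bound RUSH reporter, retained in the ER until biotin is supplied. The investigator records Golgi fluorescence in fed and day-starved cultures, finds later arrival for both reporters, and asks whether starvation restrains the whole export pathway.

Reporters that share a trigger also share its weaknesses. Any effect of starvation on biotin uptake or unhooking is counted as transport time for all of them. A general conclusion therefore requires three mechanistically different assays.

Retain RUSH as the first. For the second, release a self-aggregating mutant FKBP cargo with 50 µM synthetic ligand (SLF). Supply both triggers in the culture's own medium. Measure intensity within a Golgi marker each minute, scale it from baseline to peak, and fit 1 − exp(−kt) to obtain the half-time, ln(2)/k. For the third, use an endogenous cargo requiring no release. The initial intensity slope of newly formed ERGIC-53 puncta in knock-in cells provides a proxy for export.

Apply all three to fed cells and after 2 and 24 hours of starvation, and accept general slowing only where they concur. A RUSH delay can outlast recovery in both other assays, although how widely this occurs is unknown. Placing one cargo in both release systems is a reasonable but untested follow-up: a delay that follows the system suggests an artefact.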